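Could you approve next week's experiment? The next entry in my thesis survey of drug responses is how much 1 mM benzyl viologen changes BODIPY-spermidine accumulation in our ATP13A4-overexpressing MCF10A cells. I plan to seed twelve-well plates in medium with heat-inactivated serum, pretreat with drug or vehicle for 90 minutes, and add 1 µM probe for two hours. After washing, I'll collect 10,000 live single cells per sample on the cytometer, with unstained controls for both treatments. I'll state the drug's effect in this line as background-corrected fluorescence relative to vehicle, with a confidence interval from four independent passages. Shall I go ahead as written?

The first thing I wonder about is whether the probe survives in your medium, since serum amine oxidases can attack spermidine and heat inactivation doesn't guarantee their removal. But the exposure is only two hours, 1 µM probe could yield little toxic product, and both arms share the same serum. That seems unlikely to undermine a comparison under these stated conditions.

Next comes the drug. Benzyl viologen can redox cycle, and 1 mM for up to three and a half hours could stress the cells. You are measuring live single cells, though, so dead or leaky ones should contribute little, and unstained controls for each treatment account for any shift in autofluorescence. If milder stress alters uptake, that is part of the response you are surveying.

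Viologens can also quench fluorophores by accepting electrons, which unstained cells wouldn't reveal. However, collisional quenching at 1 mM should be small for a dye with a lifetime of a few nanoseconds, and you wash away the external drug before reading. A large artifact would require the drug to concentrate or associate with the probe inside cells, and nothing here gives me a strong reason to expect that.

Finally, does the claim outrun the design? Attributing the change to ATP13A4 would need a matched control line, and calling it a transport rate would need a time course. You propose only the drug's effect on accumulated fluorescence in this line. Four independent passages are the right units for that interval, and 10,000 cells will estimate each sample's signal well.

I'm fairly confident that the experiment will measure what you intend to report. Yes, go ahead as written.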